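Can a regulator be working while its reporters stay silent? In nematodes, DAF-16 activity is usually judged by two genes that it switches on. Yet a sensory mutant can need DAF-16 for its long life while, for unknown reasons, inducing neither and mainly lowering other targets. The test recognises only one expression of the activity.

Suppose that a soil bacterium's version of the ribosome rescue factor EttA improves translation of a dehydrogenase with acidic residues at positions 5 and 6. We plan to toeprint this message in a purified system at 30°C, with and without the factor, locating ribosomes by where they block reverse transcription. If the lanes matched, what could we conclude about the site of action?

Here too, detection demands one particular consequence, so events with other consequences go unrecorded. The obstacle to translation corresponds to DAF-16 activity, and a ribosome lingering on the message to reporter induction. Sites rescued by E. coli EttA can leave no toeprint, probably because ribosomes fall off. The same should be suspected here, so matching lanes would not exclude a site.

In worms one measures other genes, but here the ribosome must be held in place. EttA-EQ2, which cannot hydrolyse ATP to leave, can capture ribosomes at acidic motifs despite trapping some at initiation. Make the equivalent mutant, changing both catalytic Walker B glutamates to glutamine, and validate it on a known site. Then run buffer, active factor and mutant, starting at 5 µM protein, on native and motif-neutralised templates. Accept an internal band only if neutralisation removes it under the same treatment.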